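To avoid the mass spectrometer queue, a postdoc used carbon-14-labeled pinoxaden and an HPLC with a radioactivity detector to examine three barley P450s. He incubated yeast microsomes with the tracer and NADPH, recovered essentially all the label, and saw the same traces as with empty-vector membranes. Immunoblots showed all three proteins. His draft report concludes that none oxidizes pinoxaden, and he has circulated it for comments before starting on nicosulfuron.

Good recovery accounts for the label, but no detector can show a product that the incubation fails to make. Expressed P450s can appear inert toward pinoxaden or clodinafop in microsomes and still oxidize a little in living yeast. This is known for some wheat CYP81s, for uncertain reasons, so the barley enzymes need a direct check despite their immunoblot bands.

He should give labeled pinoxaden to induced cultures for 24 hours, including empty-vector yeast, and compare radiochromatograms of the supernatants. Any extra peak needs LC–MS identification, since hydrolysis also shifts the label. An established pinoxaden-oxidizing enzyme should go through both the culture and membrane procedures. A blank is persuasive only where that control gives product. Meanwhile, the report should claim only that microsomal oxidation was not observed.

For nicosulfuron he should stay with microsomes, as cultures can miss its hydroxylation altogether. He should bring total herbicide to 200 µM because binding may be weak, supply 1 mM NADPH, and run maize CYP81A9, empty-vector and NADPH-free controls on that substrate.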